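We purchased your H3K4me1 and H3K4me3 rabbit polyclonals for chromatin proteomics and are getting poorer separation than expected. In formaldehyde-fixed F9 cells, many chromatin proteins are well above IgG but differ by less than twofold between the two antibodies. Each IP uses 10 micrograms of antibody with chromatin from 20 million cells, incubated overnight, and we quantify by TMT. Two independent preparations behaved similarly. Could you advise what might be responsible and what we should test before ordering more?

The likeliest cause is that both antibodies recover overlapping chromatin, since H3K4me1 flanks H3K4me3 promoters. Many proteins also bind both, so reproducible differences below twofold can be meaningful.

Before reordering, run ChIP-qPCR on both IPs at a few active promoters, distal enhancers and an inactive region.

If separation is poor, check fragment size, aiming for 200 to 300 bp after 10 minutes in 1% formaldehyde. If that is already right, test cross-reactivity, ideally with modified nucleosome standards, and try 2, 5 and 10 micrograms of antibody, since excess can favour weaker off-target binding. Persistent cross-reactivity calls for another lot or a monoclonal, so please send us the results and lot numbers.

If qPCR separates well, suspect TMT ratio compression, particularly if TAF3 or PHF8 barely favours H3K4me3. SPS-MS3, further fractionation or a label-free run should widen the ratios.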